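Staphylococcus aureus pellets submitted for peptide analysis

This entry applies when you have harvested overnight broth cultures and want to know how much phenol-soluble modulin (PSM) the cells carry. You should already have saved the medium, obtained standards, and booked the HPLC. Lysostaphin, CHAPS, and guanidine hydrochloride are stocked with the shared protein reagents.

Peaks reflect only peptide left dissolved after clearing. Lysis before CHAPS extraction lowers that amount, possibly through adsorption to released proteins or lipids.

1. Omit lysostaphin, because whole cells yield more PSM.
2. Vortex each 5 ml culture's pellet for 10 minutes in 300 µl of 6 M guanidine hydrochloride to release surface peptide. Centrifuge and keep the supernatant.
3. Report extractable surface PSM. Never call a cleared lysate "total", since it misses peptide.
4. If you must lyse, extract an intact portion alongside, because evidence on the loss is sparse.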